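Dear Student,

It is easy to misread a prefrontal brain signal as measuring how valuable a choice is. Confidence grows alongside value and also follows that signal, so a regression that excludes confidence can exaggerate the value effect.

Likewise, virologists count the genomes founding a cell's infection by how often two colour tags coincide. If they assume balanced colours when one is rarer, they undercount founders. Both analyses charge an untested assumption to the answer.

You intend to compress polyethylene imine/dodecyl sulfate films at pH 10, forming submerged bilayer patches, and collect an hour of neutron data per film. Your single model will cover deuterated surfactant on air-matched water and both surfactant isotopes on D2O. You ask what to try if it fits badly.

Look at what you have forbidden to vary, because its error lands in whatever can. Your balanced colours are equal patch coverages. Your inflated or deflated estimate will be the monolayer's polymer, distorted to suit one curve.

Coverage here may depend on isotopic composition, for reasons still unproven. About 40% in your other two contrasts can become undetectable with deuterated surfactant on D2O. Simulate that curve as a monolayer with its bound polymer and nothing below. Then keep the monolayer shared, and fit the patches and their own polymer per contrast, down to zero. Free both, since that curve sees patches mainly through polymer, and adopt the result if the fit clearly improves.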